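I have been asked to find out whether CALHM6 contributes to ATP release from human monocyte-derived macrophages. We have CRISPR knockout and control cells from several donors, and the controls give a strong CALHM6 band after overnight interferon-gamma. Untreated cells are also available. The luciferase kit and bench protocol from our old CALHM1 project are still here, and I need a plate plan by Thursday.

That band tells me nothing about surface availability. CALHM6 probably stays inside the cell until recruited, so the brief calcium removal that opens CALHM1 could leave my genotypes looking identical. I need to collect ATP while activation unfolds.

I will seed 150,000 resting cells per well in 48-well plates, using ordinary calcium-containing medium without chelator. Stimulated wells get 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, the last to slow ATP breakdown. Baseline wells of each genotype get only the inhibitor. Everything then stays at 37°C for three hours, with no medium change to carry away my signal.

After reading supernatants by luciferase against nanomolar standards in matching medium, I will subtract the knockout's rise over baseline from the control's rise. I also need LDH measurements, since slight lysis could mimic release, and an ATP spike to check recovery.

These conditions rest on limited mouse evidence, so I will first run a time course on our human cells. A difference would show dependence on CALHM6 without proving that ATP crosses its pore.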